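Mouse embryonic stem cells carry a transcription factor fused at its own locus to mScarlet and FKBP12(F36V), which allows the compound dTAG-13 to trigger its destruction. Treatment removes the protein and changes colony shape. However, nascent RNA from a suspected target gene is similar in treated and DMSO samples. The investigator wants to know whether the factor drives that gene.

A degrader can only remove the activity that tagging has left intact.

**Why might transcription stay unchanged?** mScarlet may have weakened the factor enough that a demanding gene has already lost its input in DMSO.

**Doesn't the colony response validate the line?** No. Colony shape may need less activity than this gene does.

**What should the investigator do?** Measure the same RNA in untagged cells. If it is higher there, rebuild with just a linker, degron and HA, select with a separately expressed marker, and check depletion by immunoblot. Repeat the parental comparison, since small tags can also interfere.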